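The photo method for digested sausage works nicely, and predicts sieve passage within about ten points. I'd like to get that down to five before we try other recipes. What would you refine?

I'd first check how well the sieving agrees with itself. Run five or six replicate digests with fixed rinsing and drying, photographing and then sieving the same material. If sieve results scatter by around five points, tighten that procedure or average replicates before changing the imaging.

My best bet on the photo side is the handling of the largest pieces, since a few carry much of the mass. Photograph the whole sample, over several dishes if needed, with pieces separated in a shallow layer of liquid. Classify them by width (minimum Feret diameter), which governs passage better than equivalent diameter, and weight them by estimated volume. Area times width is a reasonable start, though area alone suits flakes of even thickness.

Next, plot prediction error against digestion time. A steady offset can be calibrated out. Growing underprediction of passage suggests dissolved protein and melted fat, which pass the sieve but escape the camera, so compare visible retained volume with that in the starting sample. Random scatter points to sampling or thresholding, helped by fixed exposure, diffuse light and a background that contrasts with both fat and lean. If you overpredict passage for a sticky recipe, you may be separating clumps that the sieve retains, so try photographing it undiluted and measuring each clump as one piece.

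Test the revised method on a fresh batch that wasn't used for calibration. If it stalls at six or seven points, I'd move on anyway and sieve a few samples of each new recipe, since fat content and texture may shift the calibration more than that.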